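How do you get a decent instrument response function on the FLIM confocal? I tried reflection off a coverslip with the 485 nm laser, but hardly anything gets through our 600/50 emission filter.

Use a strongly quenched dye that emits in your detection band. Your filter is doing its job by blocking the 485 nm reflection, and a dye gives a better IRF anyway, because detector timing can vary with wavelength, particularly with SPADs.

I'd use erythrosin B in near-saturated potassium iodide. It excites adequately at 485 nm, its emission tail passes a 600/50, and its lifetime falls to a few tens of picoseconds. Start with roughly 50 to 100 µM dye in 5 to 6 M aqueous KI, and spin out anything undissolved. Rose bengal in KI also works, as does alkaline fluorescein in KI, though less of its emission reaches your band. Make the solution fresh and keep it dark, since iodide oxidises.

Put a drop in your usual glass-bottomed dish and focus a few micrometres above the glass. Keep the objective, pinhole, filter, detector, repetition rate and timing settings the same as for your samples. Leave the laser drive current alone too, because it changes a diode's pulse shape, and adjust brightness with an attenuator. Keep the count rate near your experimental rate and below about 1% of the repetition rate, and collect at least 10,000 counts in the peak channel.

On a log plot, expect a narrow peak, typically 100 to 300 ps wide with a hybrid detector and sometimes wider with a SPAD. A nanosecond tail suggests incomplete quenching or background fluorescence, which a KI-only blank will help distinguish. Then check the IRF by fitting a standard, allowing for background and a small time shift. Dilute fluorescein in 0.1 M NaOH should give a single exponential near 4.0 ns with flat residuals.

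If you have no suitable dye today, try pure water. Its Raman scatter is effectively instantaneous and falls near 580 nm, just inside your filter, although you may need several minutes of collection. Your software's reconstructed IRF is also a reasonable fallback for lifetimes of several nanoseconds.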